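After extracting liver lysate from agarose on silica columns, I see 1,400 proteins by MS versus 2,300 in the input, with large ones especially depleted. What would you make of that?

My best bet is that the large proteins are sticking to the silica and not coming off. Long, denatured chains make many contacts with the surface and aggregate readily, especially after a solvent wash and drying. Check whether you melted the gel without reductant, since that can leave much more protein stuck, possibly through oxidative crosslinking during heating. Losing about 40% of identifications could simply reflect less material reaching the instrument, but the size bias suggests selective loss as well.

The next possibility is that they are trapped in incompletely dissolved agarose, particularly if you see jelly or slow flow. Dice the gel, use enough dissolving buffer to bring the agarose to about 0.6% (at least three volumes), and keep it warm while loading. If you electrophoresed the lysate, large proteins may also have stayed near the well, outside the piece you cut. Poor binding is less likely, but would show up in the flow-through.

The quickest test is to strip a used column with 2% SDS at 70 to 95 °C and run that beside equal proportions of input, eluate and desalted flow-through on a gradient gel. Large proteins in the strip point to elution, as does their absence from every fraction. Also put lysate through a column without agarose. If the bias disappears, the gel or melting step is responsible.

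For the next run, add fresh DTT or β-mercaptoethanol to about 1% before heating, because reductant in the eluent alone isn't enough. How much it will help your large proteins is uncertain, so compare with and without, and expect a slight bias toward small and acidic proteins to remain. If losses persist, I'd digest on the column so that only peptides need to come off. Reduce and alkylate beforehand, wash out the chaotrope and detergent thoroughly with absolute ethanol, and add trypsin at about 1:25 in 50 to 100 µl of 50 mM ammonium bicarbonate. Incubate overnight at 37 °C, sealed against drying. Elute with bicarbonate, then 0.2% formic acid, then 50% acetonitrile, and pool, dry and desalt. If that doesn't help, digest directly in washed gel pieces and skip the silica.

Compare equal peptide loads, ideally in triplicate, and plot the intensity ratio against molecular weight for shared proteins. That is more informative than counts, since low abundance proteins drop out first. Until the bias is fixed, don't read a missing large protein as biologically absent.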